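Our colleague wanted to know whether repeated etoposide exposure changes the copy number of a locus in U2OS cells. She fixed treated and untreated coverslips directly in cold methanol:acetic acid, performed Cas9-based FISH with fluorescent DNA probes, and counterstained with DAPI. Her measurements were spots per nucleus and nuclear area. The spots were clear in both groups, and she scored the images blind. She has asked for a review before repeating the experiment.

Her preparation is appropriate, and she should repeat it unchanged. Starting with methanol:acetic acid causes trouble when histones such as γH2AX are to be immunostained, because the acid extracts them. Such experiments call for methanol fixation and complete antibody staining first, which preserves focus counts without a crosslinker, sometimes at a cost in contrast and colocalization. That remedy has mixed support and needs checking against methanol-only slides. However, all her readouts come from DNA, which this fixative retains. She can compare spot counts across independent replicates in the ordinary way.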